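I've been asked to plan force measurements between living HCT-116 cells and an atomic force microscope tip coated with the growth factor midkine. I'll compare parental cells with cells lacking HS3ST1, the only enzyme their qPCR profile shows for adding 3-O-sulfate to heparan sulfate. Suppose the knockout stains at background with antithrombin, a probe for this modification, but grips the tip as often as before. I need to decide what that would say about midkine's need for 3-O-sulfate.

Such dark staining arises with much of the modification still present: in HCT-116, deleting HS3ST1 abolishes the antithrombin signal yet leaves most of the 3-O-sulfated heparan sulfate measured by mass spectrometry. Whether my tip could reach that remainder is unsettled, so unchanged adhesion wouldn't show independence from 3-O-sulfate. I'll quantify heparinase digests of both lines and a medium-only blank by liquid chromatography-tandem mass spectrometry, against carbon-13-labeled standards for several 3-O-sulfated structures. With a clean blank, I'll claim loss only of those that fall. Until then, I'll write that adhesion doesn't require HS3ST1's products.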